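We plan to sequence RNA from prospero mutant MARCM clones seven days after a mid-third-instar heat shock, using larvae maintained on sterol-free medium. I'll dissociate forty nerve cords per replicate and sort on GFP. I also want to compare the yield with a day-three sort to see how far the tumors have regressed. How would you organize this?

Before sorting, stain intact cords from both days for Miranda and GFP, alongside uninduced siblings on the same medium. After a week, many neuroblasts in such clones are Miranda-positive but no longer green, so your gate would discard them and a low yield could mimic regression.

Search outside the green areas for Miranda-positive clusters that the siblings lack, since normal neuroblasts stain too. If those clusters hold unlabelled cells, describe your libraries as the GFP-retaining subset. Report sort yields as minimums, and claim regression only if Miranda-positive cluster cells also become fewer.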